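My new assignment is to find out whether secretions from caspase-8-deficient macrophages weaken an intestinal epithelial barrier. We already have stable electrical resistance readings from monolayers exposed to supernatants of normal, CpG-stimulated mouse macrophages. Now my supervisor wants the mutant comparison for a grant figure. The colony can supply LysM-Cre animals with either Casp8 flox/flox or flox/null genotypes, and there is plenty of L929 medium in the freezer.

The barrier comparison means little unless the secreting cells really lack caspase-8. Flox/null marrow in L929 medium is tempting, but one-step deletion may kill young progenitors and leave me collecting supernatant from undeleted survivors.

My choice is therefore flox/flox LysM-Cre marrow with recombinant M-CSF at 100 ng/mL, plus Cre-negative controls. I should not need necrostatin-1 or Ripk3 deletion, and either would dampen the cytokine changes I want to transfer.

That explanation is untested, and experience elsewhere is inconsistent. I will count, PCR-genotype and immunoblot pilot macrophages before treating any monolayers.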